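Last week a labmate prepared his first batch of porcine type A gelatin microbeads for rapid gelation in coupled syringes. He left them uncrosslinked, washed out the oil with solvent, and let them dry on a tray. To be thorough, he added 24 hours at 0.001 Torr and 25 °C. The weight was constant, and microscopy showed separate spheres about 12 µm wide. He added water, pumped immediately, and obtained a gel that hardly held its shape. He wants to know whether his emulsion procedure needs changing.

The extra day at 0.001 Torr deserves attention before the emulsion does. It looks harmless because nothing was heated, yet high vacuum can leave gelatin beads several times slower to absorb water. With mixing over in less than two minutes, much of the shear probably arrives before their surfaces can stick. Neither a steady weight nor a good micrograph would reveal this.

He should first pipette 20 µL of water onto the powder and time its disappearance. About one second is right, and several seconds indicates slow wetting.

He should then set up six syringe pairs, each with 400 mg of beads and 1.6 mL of water. Three are mixed immediately, and three after the beads have soaked for 60 minutes. All receive 100 back-and-forth cycles at 25 °C and one cycle per second. Each goes straight onto parallel plates for a storage modulus reading at 25 °C, 1 Hz and 0.5% strain. Bead size, cycle count and trapped air must match, since each can shift stiffness severalfold or more.

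If the soaked samples regain their stiffness, the beads were simply late to hydrate. He can keep the batch, labelled as needing an hour in water before use.

For the rapid gelation he wants, the essential change is to end the preparation at the tray. He should spread the next batch thinly with good ventilation and leave it for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. After confirming stable mass, he should seal it with no vacuum finish, then repeat the droplet and modulus checks. Beads of this size, mixed without air, should reach roughly a hundred pascals at 100 cycles and a few kilopascals at 200.

The molecular reason for the slower wetting is unknown, and the evidence is limited to one gelatin. A milder vacuum is untested, so it would need the same droplet and soaking checks before he relied on it.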